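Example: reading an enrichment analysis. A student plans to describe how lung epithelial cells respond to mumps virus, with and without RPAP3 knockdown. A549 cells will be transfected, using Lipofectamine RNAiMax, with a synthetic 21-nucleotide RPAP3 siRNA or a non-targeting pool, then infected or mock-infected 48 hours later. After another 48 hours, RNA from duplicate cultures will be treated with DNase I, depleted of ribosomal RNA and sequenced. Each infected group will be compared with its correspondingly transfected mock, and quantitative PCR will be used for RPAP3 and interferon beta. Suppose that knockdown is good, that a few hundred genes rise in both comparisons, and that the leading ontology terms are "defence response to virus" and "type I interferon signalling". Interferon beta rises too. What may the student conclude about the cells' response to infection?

Since the leading terms concern interferon, it is fair to ask whether the transfected RNA produced them. A549 cells can sense foreign RNA, and some siRNAs do provoke a response. However, a synthetic 21-nucleotide duplex lacks the 5′ triphosphate favoured by RIG-I, is shorter than the roughly 30 base pairs needed for efficient PKR activation, and is far too short for MDA5. At usual doses of roughly 10 to 50 nM, any stimulation should be weak. It would also tend to peak within the first day or so, whereas harvest comes 96 hours after transfection, when the virus has had 48 hours to generate stimulatory RNA.

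More decisively, each infected culture is compared with a mock given the same siRNA, so induction by transfection alone appears on both sides. It could prime the cells and alter the size of their response, but the difference would still require infection. A background high enough to saturate the pathway would shrink the contrast, which does not fit a few hundred genes rising. Seeing the signature with two different siRNA preparations also argues against a sequence-specific artefact.

The mumps V protein opposes interferon induction and promotes STAT1 degradation, so one might expect the response to be shut off. But that takes time and acts within infected cells, while secreted interferon can induce genes in their neighbours within hours, often by roughly tenfold to a hundredfold. Antagonism can therefore coexist with a strong signal in bulk RNA, and the rise in interferon beta supports that reading.

The student may conclude that these A549 cultures respond to mumps infection with a type I interferon and antiviral transcriptional programme, both with and without RPAP3 knockdown. Whether knockdown changes the strength of that response requires a direct comparison of the two infection effects, since shared ontology terms do not establish equal magnitude.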